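Conditions chosen for one job can also alter other susceptible groups, creating molecules that nobody ordered.

When two amino esters are joined through a sulfamide by prolonged heating with base, pure starting materials can yield mixed stereoisomers. The base probably removes and replaces protons at the centres that determine handedness.

Likewise, extra iron supplied to an oxygenase can replace its true product, a ring containing an oxygen–oxygen bond, with an isomer. Free iron probably breaks that bond. In both cases, a supporting ingredient changes the molecule being studied.

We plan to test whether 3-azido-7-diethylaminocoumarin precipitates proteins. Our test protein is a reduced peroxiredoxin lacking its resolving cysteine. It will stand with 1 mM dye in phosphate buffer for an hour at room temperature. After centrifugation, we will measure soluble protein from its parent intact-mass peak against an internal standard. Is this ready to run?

The plan keeps an abundant additive beside an unusually reactive group, then counts only one molecular form. Any side reaction will move material out of that count.

| Part | Coupling | Enzyme assay | Our test |
|---|---|---|---|
| Agent | Base | Iron | Azide |
| Likely target | Stereocentre | Peroxide | Catalytic thiol |
| Undercounted form | Intended isomer | True product | Parent protein |

Modified but soluble protein would therefore be scored as precipitate. Unlike the isomers, these products differ in mass, so we can count them.

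Revise the analysis first. A millimolar aryl-type azide can modify this thiol within an hour at room temperature, without copper or alkyne. Include the sulfenamide adduct at +230.27 Da, which is the azide's mass minus nitrogen gas, and a sulfur-loss species at −32.06 Da. Extend deconvolution below the parent mass, and assume nothing about their proportions. Run vehicle-only and thiol-blocked samples, in which both peaks should be absent.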